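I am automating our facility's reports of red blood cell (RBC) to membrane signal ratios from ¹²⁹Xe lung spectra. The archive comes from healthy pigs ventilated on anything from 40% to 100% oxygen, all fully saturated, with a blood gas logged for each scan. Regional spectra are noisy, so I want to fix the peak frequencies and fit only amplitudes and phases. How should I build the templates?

Ordinarily one template would serve all saturated animals, but here it would bias your ratios. The porcine RBC frequency decreases with oxygenation, reversing the human trend, and apparently loses about 2 ppm across your range despite full saturation.

Build a template for each scan. Fit its whole-lung spectrum with free frequencies and widths, starting the membrane at 197 ppm and the RBC at 208.8 − 0.01 × (PaO₂ − 180), using arterial oxygen pressure in mmHg. That slope is preliminary, so recalibrate against your logged pressures, confirm the membrane stays still, and check for lobar offsets before fixing frequencies.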